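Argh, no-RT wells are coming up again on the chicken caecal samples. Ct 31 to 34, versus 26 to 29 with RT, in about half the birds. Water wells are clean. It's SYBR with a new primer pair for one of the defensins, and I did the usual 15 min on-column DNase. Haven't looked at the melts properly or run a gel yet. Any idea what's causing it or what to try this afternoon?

My bet is residual genomic DNA. On-column DNase often leaves some in DNA-rich caecal tissue, and a new primer pair may amplify DNA that your other assays miss. Start with the melts you already have, then run a few paired RT and no-RT products on a 2 to 3% gel.

1. The same peak and band in both suggests genomic DNA, as does a larger no-RT product spanning an intron. Treat the RNA in solution, for example with TURBO DNase for 30 minutes at 37 °C, then use inactivation reagent or a cleanup column.
2. A lower melt and a smaller band suggests primer artefacts, although clean water wells make that less likely. Try 200 nM primers and annealing 2 °C higher.
3. Several peaks or unexpected bands suggest off-target priming, possibly on bacterial DNA. Check the pair in Primer-BLAST and redesign if necessary.

This afternoon, retreat three of the worst samples and run them without RT beside untreated aliquots, with chicken genomic DNA as a positive control if you have it. If the signal persists, move a primer across an exon junction, and load less tissue in future preps.

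Check the gap bird by bird, too. Five cycles means about 3% background, which is usually tolerable, whereas two cycles means about 25% and needs redoing.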